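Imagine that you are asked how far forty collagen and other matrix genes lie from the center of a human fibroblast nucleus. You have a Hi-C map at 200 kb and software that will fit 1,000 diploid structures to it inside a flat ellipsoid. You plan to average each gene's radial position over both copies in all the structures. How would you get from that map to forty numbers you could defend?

Your answer depends heavily on some of the smallest entries in the matrix. Take a contact between two chromosomes with a probability of 0.002. It belongs in two of your thousand structures, and you will be tempted to delete it along with everything else under one percent. But there are a great many such contacts, and between them they restrict where the model can put its chromosomes. Rebuild a fibroblast population from idealized, simulated contacts, and you get the reference radial positions back with a cutoff of 0.002. At 0.008, you don't.

So begin by giving yourself two cutoffs, one within chromosomes and one between them, and aim the second at about 0.002. Next, fit the frequent contacts and let the optimization converge. Bring in a rarer set, converge again, and repeat all the way down. Along the way, the software may tell you that its restraints are satisfied, and distances within chromosomes may look perfectly respectable. Keep going, because neither observation says your collagen genes are the right distance from the center. Once the last stage has converged, you can calculate your averages.

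Now, is that sure to work? You can rely on it for contacts simulated from a Hi-C-only model and rebuilt with the same software in this flat nucleus, although that doesn't make 0.002 the optimum. With a map from real cells, it is worth trying and needs a check, because chance ligations and counting noise fall hardest on those tiny entries.

For a real map, then, run the whole thing twice, changing only the final interchromosomal cutoff from 0.008 to 0.002. Get a measurement that neither model has seen, such as imaged positions for some of the genes. Hold both models up against it, and take your forty numbers from the closer match.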